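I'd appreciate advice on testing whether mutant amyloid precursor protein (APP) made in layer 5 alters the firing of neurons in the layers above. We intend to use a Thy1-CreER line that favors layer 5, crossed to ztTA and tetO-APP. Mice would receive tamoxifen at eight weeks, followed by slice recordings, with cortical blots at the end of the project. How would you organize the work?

Replace ztTA with ROSA-LNL-tTA first. Despite its reported advantage with reporters, ztTA gives no detectable cortical human APP with Thy1-CreER and tetO-APP, a failure that remains unexplained. Unchanged firing would then tell you nothing about communication between layers. ROSA-LNL-tTA yields two- to threefold total APP with Thy1-CreER.

Next, move your blots ahead of colony expansion. Probe cortex from roughly four induced and four uninduced triple transgenics with 6E10, adding positive and nontransgenic controls. When human APP is adequate and confined to induced animals, breed the recording cohort.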